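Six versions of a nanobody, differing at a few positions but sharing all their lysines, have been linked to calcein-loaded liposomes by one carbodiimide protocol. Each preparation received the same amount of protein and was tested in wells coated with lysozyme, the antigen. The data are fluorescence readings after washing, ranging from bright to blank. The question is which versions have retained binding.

Consider what produces a reading. A liposome survives washing when enough accessible nanobodies grip the well. Schematically,

signal = background + D × f(N × p, K),

where D is dye per liposome, N is attached copies, p is the fraction active and exposed, K is affinity, and f describes retention.

Signal differences can be assigned to K only if the other terms match. Identical input and lysines fix neither N nor p. Other substitutions probably alter lysine reactivity or the approach to the charged membrane, so a good binder can read blank. This mechanism is inferred, and BLI with free nanobody can check any blank.

Each term therefore dictates a step. To match p, give all six the same terminal Avi-tag away from the binding loops. To match N, biotinylate with BirA, verify near-complete labeling, remove free biotin, and load equal molar amounts. To match D, share one streptavidin-liposome batch. Measure each background on blocker alone. Because excess protein can depress the signal, titrate and stay at or below the peak. Since f involves many contacts, the resulting ranking reflects avidity.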